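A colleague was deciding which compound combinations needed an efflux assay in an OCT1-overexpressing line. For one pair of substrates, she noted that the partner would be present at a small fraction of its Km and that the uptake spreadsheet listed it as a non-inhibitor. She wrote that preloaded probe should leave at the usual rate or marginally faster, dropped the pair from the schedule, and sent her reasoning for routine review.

Uptake readings arise from entry minus exit, so a partner that hinders exit can leave the signal unchanged or even raise it. A spreadsheet may label either outcome as no inhibition. The uptake Km is no safeguard, because it does not describe what a transported partner does once inside.

The review therefore recommended restoring the pair. Even at low external occupancy, a second substrate can inhibit efflux and leave about twice as much probe in cells after two minutes.

She should first recalculate inhibition as 100 × [1 − (treated − empty vector)/(untreated − empty vector)], keeping negative values. A reproducible negative would favour a retention curve above the control. Whatever that shows, she should preload for an hour, wash twice, and compare partner with buffer at zero, 30 seconds, and 2, 5 and 10 minutes, including empty-vector cells.

The reviewer added that doubling is supported for just one pair and that blockade from inside remains a hypothesis. Her own treated-to-buffer ratios would settle both direction and size.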